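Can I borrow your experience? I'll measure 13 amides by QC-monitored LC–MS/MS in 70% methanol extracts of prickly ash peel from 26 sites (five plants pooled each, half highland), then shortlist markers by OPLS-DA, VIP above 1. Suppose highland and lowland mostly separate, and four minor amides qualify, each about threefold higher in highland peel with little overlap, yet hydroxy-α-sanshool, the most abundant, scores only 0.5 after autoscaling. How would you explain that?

The detail I notice is the autoscaling. It gives every amide the same variance, so abundance earns hydroxy-α-sanshool no extra weight. VIP then mostly reflects how well each compound tracks the highland–lowland split relative to its own scatter. The squared VIPs also average one, so four strong discriminators necessarily push others down. A score of 0.5 just says that your main amide's variation has comparatively little to do with that split.

With 26 samples, I do ask whether OPLS-DA could have manufactured the separation. But you have only 13 variables, and threefold differences with little overlap are in the measurements themselves, before any model is fitted. With 13 sites per group, that degree of separation would give a rank-test p-value of roughly 0.001 or less, which survives correction for 13 comparisons. Overfitting won't account for those four.

So I'd take the result at face value. Hydroxy-α-sanshool is a major product in both settings, while the four minor amides are enriched in highland peel. They may share a biosynthetic branch, and because their pools are small, they could triple without noticeably draining the main one. Whether that reflects growing conditions or the genotypes planted at altitude is a separate question.

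I'd shortlist the four as highland markers, show their site-level concentrations alongside the usual Q² and permutation results, and describe hydroxy-α-sanshool as abundant but a poor indicator of origin.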